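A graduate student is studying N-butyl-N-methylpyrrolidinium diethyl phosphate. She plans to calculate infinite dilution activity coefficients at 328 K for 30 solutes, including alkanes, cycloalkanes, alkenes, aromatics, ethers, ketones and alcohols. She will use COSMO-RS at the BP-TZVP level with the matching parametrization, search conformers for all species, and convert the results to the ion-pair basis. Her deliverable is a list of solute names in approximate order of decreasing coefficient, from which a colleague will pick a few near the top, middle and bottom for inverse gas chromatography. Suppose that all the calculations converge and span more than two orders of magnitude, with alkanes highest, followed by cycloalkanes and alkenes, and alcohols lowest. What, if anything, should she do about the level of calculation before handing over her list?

The list only has to place solutes well enough for a colleague to choose some from the top, middle and bottom. An error matters, then, if it moves a compound across a large part of a range spanning more than a hundredfold. Swapping two neighbors costs almost nothing.

Consider first whether the order makes physical sense. Diethyl phosphate is a strong hydrogen bond acceptor, while the pyrrolidinium cation is a poor donor. An alcohol can therefore bind the anion with little competition and should have a low coefficient. Alkanes disrupt the attractions between ions and offer little in return, so they should be highest. Cycloalkanes are more compact and alkenes more polarizable at the double bond, which should put both somewhat lower. The calculated pattern fits these expectations.

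The strength of that hydrogen bonding is also where the model is most likely to err numerically. Yet even a sizable error would probably leave the alcohols near the bottom. Ethers, ketones and aromatics could trade places, but the colleague would still be sampling intermediate behavior. A finer cavity and a larger basis set, as in BP-TZVPD-FINE, might change individual values without changing the usefulness of the selection.

Could the treatment of the salt mislead her? Counting it as two ions or as one pair changes the mole fraction scale, but at infinite dilution this multiplies every coefficient by the same factor and cannot alter the order. She has made the conversion in any case. A mismatch between the quantum calculation and the parametrization could distort the interactions, but hers match. An unrepresentative geometry for a flexible ether or ion is also unlikely, since she has searched conformers for every species.

Finally, retention in chromatography can include adsorption at the liquid surface, especially for poorly soluble alkanes. That belongs to the later measurement, and a higher level of calculation for the bulk liquid would do nothing about it.

We can be quite confident that the calculation is adequate for this purpose. She should keep BP-TZVP and hand over the list as planned.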